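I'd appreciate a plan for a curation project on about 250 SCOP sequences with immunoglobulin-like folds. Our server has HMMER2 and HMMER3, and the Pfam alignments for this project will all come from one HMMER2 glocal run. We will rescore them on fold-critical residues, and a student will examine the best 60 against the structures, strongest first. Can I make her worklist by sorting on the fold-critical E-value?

Fold-critical E-values arise when a search program aligns a sequence to a domain model and the alignment is then scored again using only the residues of the structural core. Each value therefore belongs to an alignment made by a particular program.

That matters when SCOP hits to Pfam from HMMER2 glocal and HMMER3 local are compared or merged. HMMER3's wrong hits look more significant, and passing an equal fraction of them takes a cutoff roughly 100 to 1,000 times stricter. In that situation, each program needs its own cutoff, set on sequences of known superfamily.

All of your alignments will come from a single HMMER2 run, however, and you only want to put them in order. Ranking one program's hits needs no calibration, and calibrating would leave the same hits in the same order. Your sort is the right approach.

1. Search all 250 sequences against one Pfam release in glocal mode, and note the settings so that the run can be repeated.
2. Rescore every reported alignment on its fold-critical residues, using the same procedure throughout.
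3. Make a table with one row per hit, giving the query, its SCOP superfamily, the Pfam model, the alignment coordinates and the fold-critical E-value.
4. Sort the table by that E-value, smallest first. Have the software read the column as numbers, because scientific notation sorts incorrectly as text.
5. Attach the alignment and the structure identifier to each of the first 60 rows, and add a column for the student's verdict.

Give her those 60 rows and have her work down from the top.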